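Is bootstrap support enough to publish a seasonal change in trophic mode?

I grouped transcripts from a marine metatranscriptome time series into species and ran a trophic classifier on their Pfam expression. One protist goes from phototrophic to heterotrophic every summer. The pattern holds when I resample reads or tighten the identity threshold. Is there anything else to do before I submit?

Yes, rebuild the species bins with a second reference database. Your checks all reuse one reference, and genes missing from it look unexpressed in every run. Identical reads can yield a seasonal switch under one database and a flat year under another.

EukProt and PhyloDB make a reasonable pair. Check that both cover your organism, and remember that agreement means less if they contain the same source transcriptome. Search them separately with matching settings, then apply the same features, training scaler, completeness rule and classifier. Plot each database's monthly majority calls together, marking months with too little data separately. If only one shows the switch, call it unresolved and compare the recovered contigs and features. There is too little evidence to declare either database better.

Next, add up transcripts per million by KEGG pathway inside each bin. Do photosynthesis and carbon fixation weaken in summer relative to digestion, fatty acid degradation and autophagy? Check this and the organism's known biology even if the databases agree. Phototrophs also use those catabolic pathways, so your shift remains a prediction until feeding is measured.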